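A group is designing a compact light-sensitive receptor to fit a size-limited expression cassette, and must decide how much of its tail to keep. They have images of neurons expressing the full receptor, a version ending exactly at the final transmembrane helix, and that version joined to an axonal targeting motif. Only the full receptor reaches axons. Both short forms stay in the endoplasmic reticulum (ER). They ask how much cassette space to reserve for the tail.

Restore the first native basic residue after the helix, with and without the motif, before reserving space for the tail. The reason follows from how axonal signal arises.

Let F be axonal signal divided by whole-cell signal, both background-subtracted. Protein must leave the ER before delivery, so roughly F = E × D, where E is the fraction exported and D is the share of that reaching axons.

A flush cut can delete the lysine or arginine that seats the helix, pushing E toward zero. F is then near zero whatever D is. Adding the whole tail changes both factors and cannot identify what was needed.

The motif may also contribute to E, so the residue alone may fail too. Four measurements are therefore required: F(bare), F(motif), F(residue) and F(both). If only F(both) rises, the junction probably masked the motif, and much of the tail may be unnecessary for export.

Because D can be substantial by default, compare with untargeted and full-length references, also without any endogenous counterpart, before fixing the design. Evidence is limited to one receptor, and rescue may be partial.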